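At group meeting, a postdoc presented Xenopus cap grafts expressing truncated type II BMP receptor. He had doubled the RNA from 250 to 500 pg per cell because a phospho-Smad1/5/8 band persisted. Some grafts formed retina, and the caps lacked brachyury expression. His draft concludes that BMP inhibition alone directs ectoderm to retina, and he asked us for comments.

The word "alone" is unsupported. While he chased the residual BMP signal, the receptor may already have removed most Activin/Nodal–Smad2 activity, and caps make retina more readily when both pathways are down. Missing brachyury offers no reassurance, since Smad2 inhibition also lowers it.

He should work downward through 500, 250, 125, 60, 30 and 0 pg, measuring both phospho-Smads and their totals at stage 15. Detecting phospho-Smad2 takes phosphatase inhibitors and 20–75 µg of protein. The activity left in each pathway equals its treated phospho-Smad/loading ratio over the matched control ratio.

The grafts should then be repeated at the most inhibitory dose that keeps phospho-Smad2 within the spread of controls, even if a BMP band remains. There may be no such dose. He could then try 10–20 µM dorsomorphin, again monitoring both pathways, or claim dual inhibition. The literature is divided, so he should confirm the pattern across clutches.

His discussion should also advise testing with and without Activin/Nodal inhibition outside frog caps, as extended dual blockade can dampen eye-field genes in adherent human embryonic stem cells.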